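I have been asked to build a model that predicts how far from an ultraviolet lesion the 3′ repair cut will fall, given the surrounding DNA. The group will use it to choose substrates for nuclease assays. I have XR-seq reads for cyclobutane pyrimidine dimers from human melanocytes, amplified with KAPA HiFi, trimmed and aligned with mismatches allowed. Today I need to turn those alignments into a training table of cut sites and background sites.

If I label every read end as a cut, my model may learn our adapter and recommend the wrong substrates. KAPA HiFi can amplify fragments that missed 3′ ligation by priming on insert bases resembling the adapter's start. Trimming deletes those bases, so the end moves three or more nucleotides toward the lesion and they become a downstream "predictor."

The labels therefore need checking first. I will fetch the three reference bases past each 3′ end, respecting strand. For each read length, I will divide the fraction matching the adapter's first three bases by the product of their background frequencies.

If there is enrichment, strongest in short reads, I will drop matching reads at every length. A size cutoff would not suffice, because truncated and genuine lengths overlap. Nor can I extend the reads, since their true ends are unknown. My background sites need the same exclusion, or the model will learn that the nuclease avoids those bases.

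Before training, I will locate lesions using reads whose sole mismatch is cytosine to thymine. Any excess 1–3 nucleotides from the 3′ end should have shrunk.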